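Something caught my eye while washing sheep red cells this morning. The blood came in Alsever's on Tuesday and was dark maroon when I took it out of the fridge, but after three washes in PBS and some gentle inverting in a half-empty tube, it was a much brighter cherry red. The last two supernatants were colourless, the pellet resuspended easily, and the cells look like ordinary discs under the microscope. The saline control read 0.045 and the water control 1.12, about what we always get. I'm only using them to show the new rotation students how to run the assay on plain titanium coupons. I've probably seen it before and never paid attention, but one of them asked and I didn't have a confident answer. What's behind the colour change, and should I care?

That is just the haemoglobin picking up oxygen, and your cells are fine to use. Blood stored in a closed container is often partly deoxygenated and looks maroon. Washing in aerated PBS and inverting with air in the tube turns it into bright red oxyhaemoglobin, the same difference you see between venous and arterial blood. Dilution lightens the shade too.

Colourless washes, normal discs and your usual control readings all say the cells are healthy. The signs worth teaching the students to watch for are washes that stay pink, a brown colour that does not brighten in air, or a climbing saline control.

For a quick demonstration, swirl a little of the dark stock in a mostly empty tube for a few minutes and hold it beside the original.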